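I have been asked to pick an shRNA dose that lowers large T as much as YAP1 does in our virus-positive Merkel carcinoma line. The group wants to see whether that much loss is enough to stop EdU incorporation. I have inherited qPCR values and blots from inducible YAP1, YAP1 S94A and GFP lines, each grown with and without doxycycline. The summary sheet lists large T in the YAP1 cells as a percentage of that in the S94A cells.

My dose will only be as good as that percentage, and its denominator worries me. S94A loses TEAD binding, yet it can push large T upward in these cells. Suppose YAP1 leaves half the normal amount and S94A doubles it. The sheet would say 25%, so I would aim for a 75% knockdown when 50% was the true match. Any resulting arrest could wrongly persuade us that large T loss explains everything.

I will go back to the raw values and take log2(induced/uninduced) for every line. Subtracting the GFP value from the YAP1 value gives W, and subtracting it from the S94A value gives M. I will test each two-sided. Evidence for the mutant's rise covers few lines, so I need our own M to know how distorted the sheet is.

Then I will titrate the shRNA until the fraction of large T protein remaining, relative to a nontargeting hairpin, equals 2^W from the blots. I should also check small T, since a hairpin against shared sequence would lower both antigens.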